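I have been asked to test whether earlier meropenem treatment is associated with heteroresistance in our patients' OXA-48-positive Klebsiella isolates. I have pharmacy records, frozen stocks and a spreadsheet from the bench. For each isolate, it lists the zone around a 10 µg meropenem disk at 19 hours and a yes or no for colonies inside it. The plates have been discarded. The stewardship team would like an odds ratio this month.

My outcome column is not ready. In OXA-48-like producers, surviving cells may not form visible colonies until the second day, so each "no" really means "undetermined". An odds ratio calculated now could count slow positives as negatives.

I will regrow those isolates and repeat the test on Mueller–Hinton agar at 37 °C, adding a susceptible control and a disk of 10 µg meropenem plus 5 µg avibactam. At 18–20 hours I will measure, count and photograph, then reincubate the same plates to 40 hours in total. Discrete colonies of the same species inside the meropenem zone at either reading make a positive. Only zones still clear at 40 hours become screen-negative.

Could the drug simply decay? A clear control zone argues against that as the sole explanation, and I will repeat any run without one. A clear combination zone suggests that growth needs an avibactam-sensitive enzyme.

I cannot correct the old counts arithmetically, because the miss rate is unknown. After retesting, I will model "screen-positive by 40 hours". Calling that heteroresistance needs MIC comparisons and population analysis profiling.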